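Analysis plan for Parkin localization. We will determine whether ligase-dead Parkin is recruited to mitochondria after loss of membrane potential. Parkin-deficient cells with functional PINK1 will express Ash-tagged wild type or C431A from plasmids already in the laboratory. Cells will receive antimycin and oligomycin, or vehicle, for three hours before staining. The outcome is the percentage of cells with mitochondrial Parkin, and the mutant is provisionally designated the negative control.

The Ash tag oligomerizes, so C431A should accumulate on mitochondria and cannot be our negative control. Clustered Parkin can collect on scarce phospho-ubiquitin without generating more through ubiquitination. We will judge the need for catalysis from added HA-tagged wild type and C431A, expecting poor recruitment of that mutant. Ash-C431A/A320R, defective in phospho-ubiquitin binding, will be the negative control. We will score over 100 cells per condition in each of three experiments. Because evidence for this rescue comes from one overexpressing line, comparing the tags will verify it in ours.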